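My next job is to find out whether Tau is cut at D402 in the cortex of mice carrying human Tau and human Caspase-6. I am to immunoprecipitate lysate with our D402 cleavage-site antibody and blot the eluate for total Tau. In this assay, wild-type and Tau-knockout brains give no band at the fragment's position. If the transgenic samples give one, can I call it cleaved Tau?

I should read a band of the expected size as D402-cleaved Tau and run the assay in the ordinary way.

I would distrust a cleavage-site antibody if it gave the same signal in material lacking its target. That is the trouble with Tau-C6g, the antibody against the D13 cut. It stains paraffin sections of wild-type mouse brain, whose Tau is said not to carry its epitope, so those slides cannot be scored as cleavage.

Here the corresponding question is already answered. Neither wild-type nor knockout brain gives the band. An unrelated mouse protein, or antibody heavy chain coming off the beads, should appear in those lanes too. The protein must also be captured by the D402 antibody and then recognised by a total Tau antibody. The behaviour of Tau-C6g gives me no reason to doubt this different reagent.

The work is routine:

1. I will homogenise the cortex in cold lysis buffer with protease inhibitors, including a caspase inhibitor, and clear it by centrifugation.
2. I will measure protein, bring all samples to the same concentration, and save some of each as input.
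3. I will incubate equal amounts with the D402 antibody, collect the complexes on beads, and wash every sample alike. The usual wild-type and knockout samples will go through alongside.
4. I will elute in denaturing sample buffer, run the eluates and inputs, and transfer them to a membrane.
5. I will probe with our total Tau antibody, whose epitope must lie within the fragment, and image all lanes at one unsaturated exposure.

There is no need to hold the experiment for a separate validation project. I will process the cohort, and wherever the expected band appears, I will report D402-cleaved Tau in that animal's cortex.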